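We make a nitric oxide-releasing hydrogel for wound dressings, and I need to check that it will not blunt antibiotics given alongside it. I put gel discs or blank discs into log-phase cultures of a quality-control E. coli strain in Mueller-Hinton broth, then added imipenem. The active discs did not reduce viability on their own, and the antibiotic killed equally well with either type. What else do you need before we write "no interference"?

A time-kill test in standard broth is the customary evidence, but it can miss protection by NO. Richly fed E. coli apparently preserves the proton motive force that imipenem killing requires, even with respiration inhibited.

Above all, test identical discs on cells grown and exposed in minimal salts with 0.4% glucose, alongside broth at matching density and aeration. Run both disc types with and without imipenem, confirming good killing with blanks. Using S = final CFU / initial CFU, calculate log10(S with active disc and drug / S with blank and drug). Positive values indicate protection.

Verify that protection is detectable using a nonlethal level of the uncoupler CCCP, around 50 µM, with and without antibiotic.

At 15 minutes, compare depolarization using 1 µM DiSC3(5) in amino acid or glucose buffer, as appropriate. The signal rises from the untreated reference toward the depolarized one.

Support for this effect is limited, and your gel may release NO differently in each medium, so measure release and growth. Restrict any claim to the media tested. Bactericidal formulations need separate assessment because they may act synergistically.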